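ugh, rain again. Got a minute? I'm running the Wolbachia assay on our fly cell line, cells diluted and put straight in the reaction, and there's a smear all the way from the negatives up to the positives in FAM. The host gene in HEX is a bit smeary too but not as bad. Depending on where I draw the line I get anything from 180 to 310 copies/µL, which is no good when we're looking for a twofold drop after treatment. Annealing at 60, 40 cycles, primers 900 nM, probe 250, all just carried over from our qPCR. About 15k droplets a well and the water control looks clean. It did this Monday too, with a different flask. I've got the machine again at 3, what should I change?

My best bet is incomplete lysis. Wolbachia DNA sits behind extra membranes, so late release would smear FAM more than HEX. For 3 o'clock, I'd lyse first and cycle longer.

Wash the cells in PBS, resuspend in low-EDTA TE with 0.2 mg/mL proteinase K, and heat at 56°C for 30 minutes, then 95°C for 10. This also helps disperse the bacteria, which you undercount when a whole cell lands in one droplet.

Run these from one flask:

- Compare lysate with your usual cells, plus purified DNA if you have any. If only the cells rain, it's lysis.
- Dilute both a further fivefold. Tighter clusters point to inhibition from medium or debris, so wash more or load less.
- Run lysate across a 55 to 62°C annealing gradient, since qPCR conditions don't always transfer. Pick the best separation in both channels.

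Use 45 cycles, a two-minute anneal/extension and a 2°C/s ramp throughout. Your primer and probe concentrations are standard, so leave them. If time is short, ten minutes at 95°C alone is worth trying for lysis.

If it still rains, use column-purified DNA digested with an enzyme that cuts outside both amplicons. Report Wolbachia per host copy, with the same threshold rule for treated and untreated cells.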